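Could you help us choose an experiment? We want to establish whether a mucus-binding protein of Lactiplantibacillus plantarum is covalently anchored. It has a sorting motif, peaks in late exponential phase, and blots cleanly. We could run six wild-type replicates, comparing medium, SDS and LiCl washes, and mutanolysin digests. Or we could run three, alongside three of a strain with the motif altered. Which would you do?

Your first design defines "built in" as whatever washing leaves behind. Any such definition also takes in material that simply sticks well. Algae rinsed in plain saline keep selenite on their surfaces, and it gets reported as intracellular.

Your wall digest could likewise contain stubbornly adsorbed protein, and six replicates would repeat the overcall six times. In enterococci with no sortase, a protein can still be absent from the medium, resist both washes and be freed by mutanolysin. For your species that is a suspicion, which the mutant lets you test.

Take the second design, because the wild-type pattern shows only tight association. For each strain, collect medium and treat separate aliquots with buffer, 0.5% SDS, 1 M LiCl and mutanolysin. Load equal cell equivalents. A shift into the mutant's medium or washes supports motif-dependent anchoring. If the strains match, seek the peptidoglycan-linked peptide by mass spectrometry before writing "covalent".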